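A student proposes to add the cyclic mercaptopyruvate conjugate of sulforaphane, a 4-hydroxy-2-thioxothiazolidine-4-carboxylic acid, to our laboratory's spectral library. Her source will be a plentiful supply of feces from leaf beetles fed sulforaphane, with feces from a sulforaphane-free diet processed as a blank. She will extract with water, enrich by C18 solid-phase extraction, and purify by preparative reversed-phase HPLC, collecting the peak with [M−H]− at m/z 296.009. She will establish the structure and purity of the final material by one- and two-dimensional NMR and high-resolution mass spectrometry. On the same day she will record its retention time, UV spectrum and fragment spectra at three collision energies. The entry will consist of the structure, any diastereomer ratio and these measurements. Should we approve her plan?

Let's start with what would make this entry wrong, which is spectra belonging to something other than the structure printed beside them. Sulforaphane plus mercaptopyruvate gives C9H15NO4S3, whose deprotonated ion fits 296.009. The open-chain dithiocarbamate has the same formula, though, so we are trusting that the collected material really is the ring and stays that way.

Suppose it doesn't. The hydroxyl-bearing carbon is a cyclic hemiaminal centre, which could open to the ketone, and I know that thiol adducts of isothiocyanates can revert to their components. Alternatively, concentrating an acidic HPLC fraction could drive off water and give the unsaturated ring. She could collect the right peak and end up with a different compound in the vial.

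But look at when she identifies it. The NMR and accurate mass are taken on the final material, after those opportunities for damage. Dehydration would remove eighteen mass units and replace the ring methylene with an alkene proton, while opening or reversion would change the carbon shifts and correlations. The library measurements follow on the same day, leaving little time for unnoticed decay. And if something has survived aqueous extraction and preparative chromatography, it will probably survive a short analytical run. Instability is therefore mainly a risk to yield, and she has plenty of feces.

What about stereochemistry? The sulfoxide and the ring carbon allow diastereomers, and ring opening might interconvert them. That would undermine a claim to have one pure stereoisomer, but she is simply reporting whatever ratio she observes.

You might also ask whether the conjugate forms in the feces or the extract instead of inside the beetle. Her blank wouldn't settle that, but the entry makes no claim about origin, and the molecule has the same spectra wherever it formed. Nor is she certifying a concentration or a shelf life.

So I can't find an objection that survives her order of work, and I'm confident enough to sign it off. Let's approve the plan as written.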